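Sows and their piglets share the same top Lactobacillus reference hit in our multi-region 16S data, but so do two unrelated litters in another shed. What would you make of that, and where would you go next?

My best bet is that you're seeing a common pig Lactobacillus whose strains your 16S data can't separate. Species such as L. amylovorus, L. johnsonii and Limosilactobacillus reuteri are widespread in pigs, and a top hit only identifies the nearest database entry. It may also be one of several ties, since even regions covering most of the gene leave most entries in an unclustered database like Greengenes indistinguishable from at least one other. Sows may well be seeding their piglets, but this match doesn't demonstrate it, and the other shed doesn't rule it out. A single strain circulating across the farm is also plausible.

I'd first compare exact sequence variants, region by region, across the animals, and report any tied reference hits as a group. Variants shared within families but absent from other litters would be encouraging, whereas identical sequences everywhere leave the question open. Bear in mind that one genome can carry several different 16S copies. Check the blanks and plate layout while you're there, although contamination is unlikely if the organism is abundant in gut samples and scarce in controls.

If transmission is the question, I'd then culture and sequence isolates. A reasonable pilot is four to six sows across both sheds, with two or three piglets each. Plate fresh faeces or rectal swabs on MRS agar anaerobically at 37 °C for 48 hours, identify the colonies, and sequence about five of the target species per animal to roughly 50-fold coverage. Take extra colonies from the sows, since a strain that dominates a piglet may be rare in its mother.

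Sow and piglet isolates separated by a handful of SNPs, with other litters much further away, would support transmission within the family or pen. Near-identical isolates in both sheds would suggest a farm strain or shared source. Ask about probiotics and fermented feed now, and sequence any product strain, as that could explain the whole pattern.

If you only have DNA left, use shotgun metagenomics with inStrain or StrainPhlAn, provided the species is abundant enough for good coverage. For future sampling, collect from sows before farrowing to help establish direction, and record cross-fostering, which lets you separate birth mother from nursing mother.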